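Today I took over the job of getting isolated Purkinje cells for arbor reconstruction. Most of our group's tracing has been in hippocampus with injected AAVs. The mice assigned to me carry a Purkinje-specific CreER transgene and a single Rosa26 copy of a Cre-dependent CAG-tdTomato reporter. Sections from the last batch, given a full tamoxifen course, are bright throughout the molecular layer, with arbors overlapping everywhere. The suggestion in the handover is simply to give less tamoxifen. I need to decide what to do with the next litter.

My first thought is whether turning down the input could lose the signal altogether. That is a concern with paired TRE-Flpe and tTA amplifier AAVs, where switching on depends nonlinearly on viral genomes per cell. With those, I would keep the amplifier concentrated and give Purkinje cells far more driver than hippocampal neurons.

These mice, however, carry both components in their genome. Every target cell has the same reporter copy number, and after recombination CAG drives expression without any feedback loop. Less tamoxifen should give fewer labelled cells, each about as bright as before once the protein has accumulated. The handover suggestion is right.

I will try single doses at about a tenth and a hundredth of our usual daily dose, within our approved protocol, with replicate mice. I will include a vehicle control to reveal tamoxifen-independent recombination. After the usual interval, I will cut sagittal sections, count separable arbors in matched lobules, and adopt the dose that gives enough complete cells without overlap.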